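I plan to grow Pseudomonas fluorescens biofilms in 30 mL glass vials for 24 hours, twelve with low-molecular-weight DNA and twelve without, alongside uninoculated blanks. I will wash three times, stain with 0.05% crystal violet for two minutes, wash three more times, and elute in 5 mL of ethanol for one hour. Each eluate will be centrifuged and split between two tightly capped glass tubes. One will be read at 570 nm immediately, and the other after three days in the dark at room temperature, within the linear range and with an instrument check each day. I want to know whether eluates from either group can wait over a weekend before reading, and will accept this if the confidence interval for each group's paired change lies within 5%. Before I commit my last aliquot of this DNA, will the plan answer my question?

Three days gives an ethanol solution time to evaporate, and that would raise the second reading. But each tube holds about 2.5 mL, so a 5% rise requires losing roughly 120 µL, which is a lot to get past a tight cap. Fading would push the other way, although crystal violet is quite stable in ethanol, and darkness removes the main cause. If either change did occur, it would be a real effect of storage, which your paired readings are there to detect.

The DNA deserves a closer look because it binds crystal violet and is poorly soluble in ethanol. Could it slowly carry dye out of solution in just one group? Six washes should remove most of the free DNA, and centrifuging before you split removes cells and loose matrix that might otherwise settle or keep releasing dye. Any remaining effect would appear in that group's own interval, since you are judging the groups separately. Your daily instrument check covers the drift that could masquerade as a storage effect, and staying in the linear range prevents saturation from hiding a real one.

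That leaves whether twelve pairs can give a narrow enough interval. Biofilms can easily differ by tens of percent between vials, but both of your tubes come from the same eluate, so that variation cancels. What remains is mostly handling and reading error. If the paired changes have a standard deviation of 2%, the 95% interval will extend about 1.3% either side of the mean. Even at 4%, it extends only about 2.5%, leaving room for a small true change. Very faint eluates would be noisier, but P. fluorescens generally forms readily stained biofilm in a day, and your blanks will show how much colour comes from the glass.

I expect both groups to pass, though I am surer that the test is sound than of its outcome. The plan will answer your question for these storage conditions, so use the aliquot and run it as written.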